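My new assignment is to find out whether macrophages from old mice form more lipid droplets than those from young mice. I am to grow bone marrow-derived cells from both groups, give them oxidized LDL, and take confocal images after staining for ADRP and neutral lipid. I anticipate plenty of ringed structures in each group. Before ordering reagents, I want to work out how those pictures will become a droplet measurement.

A ring may not tell me which compartment holds the lipid. In the RAW264.7 line fed hemisuccinate-enriched LDL, ADRP makes good-looking rings although storage is likely mostly endolysosomal. Even there, results are mixed across labs. My cells and my LDL are both different, so I should test for the problem before trusting a ring count.

That puts a LAMP-2 antibody on the order. I will find one permeabilization that preserves LAMP-2, ADRP and Bodipy, then stain all three together at both ages, with acetylated LDL wells as droplet controls.

On single slices, I will look for line profiles in which LAMP-2 peaks bracket a Bodipy core, indicating an endolysosome. ADRP on those same rings would make it unreliable by itself. ADRP on other structures would give me two populations to count.

The scoring I will try first uses a LAMP-2 cutoff that keeps control droplets negative. I will report each class as a fraction of cellular Bodipy volume, separate out double-positive and unresolved objects, and compare ages using only ADRP-positive, LAMP-2-negative structures as droplets.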